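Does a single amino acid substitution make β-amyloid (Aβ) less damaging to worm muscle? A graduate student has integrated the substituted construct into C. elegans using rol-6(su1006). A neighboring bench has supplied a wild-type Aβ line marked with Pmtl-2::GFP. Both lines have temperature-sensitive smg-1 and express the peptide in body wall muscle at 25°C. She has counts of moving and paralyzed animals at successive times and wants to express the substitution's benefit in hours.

These counts arise when warming inactivates SMG-1, allowing the transgene's RNA to persist and Aβ to accumulate until an observer judges each worm paralyzed. The recorded time thus depends on the peptide, the strain carrying it and the conditions of the run.

As a rough model, write the time to 50% paralysis as

T50 = B + C + M,

where B is the run's baseline, C is the substitution's effect (zero for wild-type Aβ), and M is the shift associated with the marker. Subtracting her two lines gives

T50(substituted, Roller) − T50(wild-type, GFP) = C + [M(Roller) − M(GFP)].

The bracket is expected to be positive, because Rollers paralyze later despite their disturbed movement. She could therefore find a delay when C is zero, and more worms would not remove it. The bracket vanishes when the markers match:

T50(substituted, Roller) − T50(wild-type, Roller) = C.

The procedure follows from this.

1. Obtain a wild-type Aβ Roller reference with the same smg-1 background. Rollers lacking Aβ provide no T50 to subtract.
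2. Transfer synchronized third-stage larvae from 16°C to 25°C. Score at two-hour intervals from 12 to 18 hours onward, piloting each marker and starting early for GFP.
3. Use three populations totaling over 100 worms per genotype, and complete at least three runs.
4. Read T50 from plots of the fraction not paralyzed. Subtract within runs so that B cancels.
5. Immunoblot at about 24 hours, summing monomer and oligomers across the lane relative to loading, since lower expression would be absorbed into C.
6. If possible, repeat with an independent GFP pair. A real effect should keep its sign.

The bracket is not a known constant. Its direction comes from a few integrated strains, and copy number or integration site may contribute. She can measure it as T50(Roller) − T50(GFP) for one construct, but should not transfer that value to other strains.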